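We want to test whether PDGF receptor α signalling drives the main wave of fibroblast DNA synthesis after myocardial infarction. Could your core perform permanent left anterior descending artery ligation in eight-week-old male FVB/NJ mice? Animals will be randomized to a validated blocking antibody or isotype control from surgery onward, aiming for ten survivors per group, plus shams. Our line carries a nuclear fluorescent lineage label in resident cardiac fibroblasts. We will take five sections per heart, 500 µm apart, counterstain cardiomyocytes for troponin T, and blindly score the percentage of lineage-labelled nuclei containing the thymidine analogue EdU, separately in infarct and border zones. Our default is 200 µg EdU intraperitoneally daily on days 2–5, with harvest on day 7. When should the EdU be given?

The first consideration is whether your injections span the response. After permanent ligation, the first day is dominated by cell death and inflammation. Fibroblast DNA synthesis should peak around days 2–4 and decline towards day 7, so days 2–5 cover the expected wave.

Each dose is about 8 mg/kg in a 25 g mouse and is available for roughly an hour. With an S phase of around eight hours, daily injections will catch perhaps 35–40% of replication rounds. You will miss some dividing cells, but both groups are sampled on the same four days, and incomplete labelling helps keep controls below a ceiling that could hide an antibody effect.

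Delivery beyond a permanently tied artery could matter more. However, the wall is only about a millimetre thick and thinning, and a small nucleoside can diffuse several hundred micrometres in half an hour from the cavity and perfused margins. Exposure may be lower in the core, but you are comparing treatments within each zone.

Waiting until day 7 allows the label to dilute, although three or four divisions still leave about 6–12% of a normally bright signal, and cells that keep cycling can be labelled again. Labelled daughters also count, so the percentage reflects both synthesis during the window and subsequent expansion, which suits your question. Dividing leukocytes will not inflate it because you score only lineage-labelled nuclei.

Finally, blockade might postpone some synthesis beyond day 5. That would still be a reduction in the main wave, and later injections could obscure it by letting treated hearts catch up. Starting earlier would add little because few fibroblasts should yet be in S phase.

Please keep your schedule of 200 µg intraperitoneally daily on days 2–5, with harvest on day 7.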